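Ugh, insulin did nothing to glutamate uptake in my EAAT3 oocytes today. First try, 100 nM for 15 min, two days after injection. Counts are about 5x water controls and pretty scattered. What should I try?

I'd go up to 1 µM freshly diluted insulin for 30 to 60 minutes, in potassium-free buffer, on day three or four. Insulin probably acts largely through the oocyte's IGF-1 receptors, so 100 nM for 15 minutes may be too little. Five times background is also modest for EAAT3, and the scatter could easily hide a 30% increase.

Even ND96's 2 mM potassium can mask an oocyte's insulin response, so replace its KCl with NaCl for pretreatment and uptake. EAAT3 needs only internal potassium, but basal uptake may shift, so run ordinary ND96 alongside with its own controls and compare absolute as well as fold increases.

Pretreat with 0.1% BSA present to limit sticking, and keep the oocytes serum-free beforehand. Then measure uptake for about 10 minutes with 10 to 20 µM glutamate, checking that this is in the linear range. Use 15 to 20 similarly sized oocytes per group from one frog, including water controls with and without insulin. Stagger the groups, wash four times in ice-cold sodium-free buffer, and drop any damaged cells before counting them singly. Scattered water controls point to washing, whereas scatter only in the EAAT3 group points to injection or expression, so recheck your drop size.

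Add a 50 nM IGF-1 group to the same run, and freeze a few nonradioactive oocytes per treatment for a phospho-Akt blot. If only IGF-1 works, replace the insulin or just use IGF-1. If neither raises phospho-Akt, try another frog and gentler collagenase treatment. If Akt responds but uptake stays flat in both buffers with tight replicates across two or three frogs, EAAT3 probably isn't responding under these conditions.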